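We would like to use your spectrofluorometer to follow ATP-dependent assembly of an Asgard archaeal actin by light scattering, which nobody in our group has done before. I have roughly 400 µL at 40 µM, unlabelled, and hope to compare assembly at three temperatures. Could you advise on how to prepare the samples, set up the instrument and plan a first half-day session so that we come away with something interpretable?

Use 90° scattering, and spend the first session establishing a reproducible, ATP-dependent signal at one temperature. A 100 µL reaction at 5 µM takes 12.5 µL of stock, so you have about 30 runs. Check beforehand that the quartz microcuvette matches the beam height.

That morning, spin half your stock at 100,000 g for 20 minutes at 4 °C and remeasure its concentration. Unless you know the protein's preferences, try 20 mM HEPES pH 7.5, 100 mM KCl, 2 mM MgCl2 and 1 mM EGTA, filtered and degassed. Adjust the pH at each working temperature.

Set both monochromators to 350 nm, with 2 nm slits and readings every second or two. Start at low gain, then fix it after the pilot. Equilibrate for five minutes, record a baseline, mix in 1 mM MgATP without bubbles and follow for 20 minutes. If your stock is in low salt with ATP, start with salt and magnesium instead.

Allow an hour for setup and a 5 µM pilot near the organism's growth temperature, trying 10 µM if it stays flat. Spend two hours on a repeat plus ADP and protein-free controls, then try the other temperatures, leaving replicates for another day. Compare half-times and plateaus.

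Aggregates also scatter and thin filaments may barely register, so check an endpoint by negative-stain EM, and fall back on pelleting if traces stay flat.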